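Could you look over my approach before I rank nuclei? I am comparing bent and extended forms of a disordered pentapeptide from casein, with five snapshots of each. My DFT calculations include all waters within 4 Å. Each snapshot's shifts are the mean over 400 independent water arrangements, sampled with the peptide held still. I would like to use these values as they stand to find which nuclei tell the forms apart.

Go ahead, and keep the waters. They obscure conformational differences when each of a few snapshots carries one frozen solvent arrangement. Your values already average 400 arrangements apiece, which cuts that noise about twentyfold.

For every nucleus, divide the absolute difference between the two means by √[(s_A² + s_B²)/2], using the standard deviations across each form's five snapshots. Rank the scores and accept those above 3.29. Experience with solvent models differs among labs, so confirm that each half of your water arrangements gives much the same ranking.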